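Electron microscopists need to judge how thickly motor proteins cover a microtubule. They often use a diffraction line arising from the motors' even spacing. But motors that attach and then sway weaken that line, so a well-covered filament seems poorly covered. Measuring the motors' density in averaged images gets closer to the truth.

Protein chemists can be similarly misled when they follow polymerisation by scattered light. One salt-loving microbe's actin forms polymers that sediment in a centrifuge yet scatter undetectably, probably because they need to gather into bundles first. Both signals require the material to be present and also in a special state.

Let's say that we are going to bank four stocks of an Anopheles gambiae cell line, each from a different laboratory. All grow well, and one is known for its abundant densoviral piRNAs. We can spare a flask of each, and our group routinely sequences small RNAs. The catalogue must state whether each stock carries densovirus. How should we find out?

Our handiest tool sees its target in just one special form. With any such tool, material that never takes that form is overlooked. For motors the form was an orderly array, and for actin probably a bundle. For the virus it is short RNA left by host processing, so our catalogue could understate infection. The piRNA-rich stock cannot speak for the others.

In fact, another stock of the very same line can be persistently infected and yield essentially no densoviral small RNAs. Nobody is sure why. So test each of the four directly. Make random-primed cDNA from total RNA, and amplify two viral regions alongside a ribosomal protein gene. Compare untreated, DNase-treated and RNase-treated aliquots to separate transcripts from carried-over DNA. In the piRNA-rich stock, include a region outside the piRNA-producing segment, since an integrated fragment could also amplify. Enter infection status from these tests, and list small RNAs in a separate column.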